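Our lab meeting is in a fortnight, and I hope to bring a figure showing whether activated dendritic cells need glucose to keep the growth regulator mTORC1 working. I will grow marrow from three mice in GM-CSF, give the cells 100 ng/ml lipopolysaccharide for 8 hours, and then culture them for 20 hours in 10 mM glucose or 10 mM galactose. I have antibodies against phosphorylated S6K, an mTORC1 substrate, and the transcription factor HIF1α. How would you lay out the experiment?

A quick reading of those two lanes would tell your lab that mTORC1 does not need glucose, which is wrong. In these activated mouse cells, lowering glucose turns on the energy sensor AMPK and silences mTORC1, but exchanging glucose for galactose produces neither change. HIF1α cannot settle the matter, because it fails to accumulate under both treatments.

After activation, wash each mouse's cells and divide them among 10, 3, 1, 0.3 and 0 mM glucose, adding no other sugar. Use glucose-free RPMI containing 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin. Give an extra 10 mM well 20 nM rapamycin, which shows how the blot looks with mTORC1 inhibited.

At 20 hours, confirm viability and probe phosphorylated S6K and S6. Order an antibody against phosphorylated acetyl-CoA carboxylase as well, to follow AMPK.

The series will leave open whether the cells detect glucose itself or a lack of fuel. Build your figure around it, and present the result as the response of mTORC1 to glucose shortage.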